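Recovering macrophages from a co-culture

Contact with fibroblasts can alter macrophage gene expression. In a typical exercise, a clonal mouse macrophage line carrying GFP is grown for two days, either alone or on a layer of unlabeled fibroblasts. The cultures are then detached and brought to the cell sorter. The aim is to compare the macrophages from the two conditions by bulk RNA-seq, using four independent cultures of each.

Set the GFP gate against unlabeled cells and collect live green singlets, excluding doublets that could carry fibroblasts along. Rerun an aliquot to confirm purity, then prepare the libraries.

Further proof of identity is needed when other cell types express the reporter themselves. In whole zebrafish larvae, for example, mpeg1.1:GFP also labels metaphocytes, neutrophils, and dendritic-like and NK-like cells, which autofluorescence gating cannot remove. In this dish, only the macrophage clone carries the GFP gene. Fluorescence therefore identifies the intended cells, and a second marker is unnecessary.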